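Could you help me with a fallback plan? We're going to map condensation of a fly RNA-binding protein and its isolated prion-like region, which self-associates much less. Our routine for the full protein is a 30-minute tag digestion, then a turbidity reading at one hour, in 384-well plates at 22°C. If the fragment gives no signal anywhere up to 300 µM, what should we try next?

Notice that your feebler sample inherits its deadline from the stronger one. A process with a long lag gives the same blank as one that never starts, until you outwait it. Microbiologists meet this with sulfonamide-resistant E. coli, which grow so slowly under the drug that plates need about a week instead of the usual two days.

Your flat turbidity could be their empty plate. You might declare the rest of the protein essential for condensation when the fragment can manage alone.

For your protein this is only a suspicion, but some weak prion-like constructs take 10–12 hours after complete cleavage to form droplets. A blank at one hour wouldn't put the threshold above 300 µM. Before changing the buffer, repeat both series, sealing the wells as soon as the protease is in and confirming cleavage on a gel. Keep the temperature constant and compare both proteins at 12 hours, then at 24, continuing if the boundary is still dropping. Check any cloudy wells under a microscope for round droplets, since aggregates scatter light too.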